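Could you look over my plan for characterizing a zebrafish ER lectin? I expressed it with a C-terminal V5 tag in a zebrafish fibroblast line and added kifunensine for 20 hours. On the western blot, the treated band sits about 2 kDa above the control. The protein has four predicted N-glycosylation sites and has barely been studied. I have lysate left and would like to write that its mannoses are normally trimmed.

Use that lysate to see whether the shift survives glycan removal. Four glycans keeping three extra mannoses each would add about 2 kDa, but an uncleaved signal sequence adds a similar 2–4 kDa. EDEM1, which loses its signal sequence slowly, can still run high after long kifunensine treatment even with its N-glycans removed. Delayed cleavage is a plausible but unproven reason, and the evidence covers only overexpressed protein at a high dose, so test your lectin directly.

Denature both lysates and incubate each with and without PNGase F. Run all four samples on one gel, with the digests adjacent, and confirm that digestion is complete.

If the digested bands align, attribute the shift to N-glycans and make your trimming claim. If they stay apart, write that retained mannose alone cannot explain it.

In that event, extract microsomes with sodium carbonate. A retained signal anchor predicts a larger share of lectin in the pellet after treatment. Check Triton X-100 solubility too, since aggregates also pellet, and seek confirmation by N-terminal mass spectrometry.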